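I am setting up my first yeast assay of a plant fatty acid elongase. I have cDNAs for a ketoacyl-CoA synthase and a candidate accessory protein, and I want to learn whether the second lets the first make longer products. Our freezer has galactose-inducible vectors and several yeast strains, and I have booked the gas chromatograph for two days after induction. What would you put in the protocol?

I would change the expression conditions first. Two days of GAL1 induction can increase existing fatty acids without revealing a longer one, so a true extension factor appears to affect only quantity.

Use a synthase closely related to CER6, and clone each gene behind the constitutive GPD (TDH3) promoter on a high-copy plasmid. Transform a wild-type diploid, since elongase-deletion haploids can give misleading negatives. Grow the pair, empty vectors and each single gene in selective glucose medium for 72 hours at 30°C. Keep that promoter, sugar and duration together, because nobody knows which one matters.

Establish with standards that small amounts of 30:0 and beyond are visible. Record abundance and maximum length separately, and accept extension when only the pair makes a longer product. Then reproduce it in another diploid.

This starting point is supported for maize proteins, while Arabidopsis pairs can work on galactose, so try both regimes before trusting a negative. Check your conclusion with plant mutants or complementation, because yeast may stop short of the lengths the plant makes.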